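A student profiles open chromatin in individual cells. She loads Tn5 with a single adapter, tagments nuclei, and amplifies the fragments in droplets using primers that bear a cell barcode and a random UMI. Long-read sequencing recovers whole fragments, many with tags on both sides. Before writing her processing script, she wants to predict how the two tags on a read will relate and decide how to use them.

**1. How often should a read's two UMIs agree?**

They should usually agree, roughly 80% of the time, although that figure rests on one platform and she should measure her own. The chance formula, 4^(−L) for length L, wrongly assumes independence. A strand's complementary adapters probably pair, allowing its untagged 3′ end to copy its own barcode and UMI.

**2. How can she recognize copies despite sequencing errors?**

She should reverse-complement one tag, reconcile the cell barcodes, and set aside irreconcilable pairs. She then plots UMI edit distances alongside those from UMIs shuffled within each cell. Her cutoff belongs between the peak at zero and the broad random peak, where few shuffled pairs pass.

**3. What should she do with the agreeing reads?**

She should keep them and use their two UMIs for mutual correction. They are normal products, and removing them could halve her data. Unmatched and single-barcode reads also stay, without that UMI correction. She should deduplicate by cell and insertion coordinates, since repeated priming may give one original fragment additional UMIs.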